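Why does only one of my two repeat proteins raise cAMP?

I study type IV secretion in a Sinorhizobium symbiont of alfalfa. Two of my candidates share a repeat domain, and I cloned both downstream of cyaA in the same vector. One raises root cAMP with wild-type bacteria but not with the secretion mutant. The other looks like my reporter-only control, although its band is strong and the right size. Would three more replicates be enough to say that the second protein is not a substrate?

No. Repeating that construct cannot reveal whether the tag position is blocking delivery. Move CyaA to the other end, and call the present result inconclusive.

It feels wrong to tag the end where type IV signals usually sit, but some proteins need that arrangement for efficient transfer. Even two with the same domain can have opposite requirements, and your strong band demonstrates only expression.

Remove the candidate's stop codon, fuse cyaA in frame after it, and end with a stop, keeping your promoter and vector. Check expression and run both versions in both strains. Alongside them, use uninoculated roots and CyaA alone to define background, plus a known substrate in its validated orientation to show that the assay detects secretion dependence.

Read each version on its own. A reproducible rise with either, clearly reduced in the mutant, supports delivery, though it does not locate the signal. If both are expressed but silent and the controls work, report "translocation not detected" with your orientations and harvest times.

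There is too little evidence to give odds of success, so order both versions from the outset next time.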